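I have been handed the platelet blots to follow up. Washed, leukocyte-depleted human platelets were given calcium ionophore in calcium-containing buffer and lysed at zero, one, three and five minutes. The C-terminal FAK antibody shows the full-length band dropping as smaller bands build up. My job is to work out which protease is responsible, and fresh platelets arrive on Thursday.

Can I treat these bands as fragments? I would hesitate with nucleated cells after hours of DNA damage, because they can transcribe FRNK, a short protein sharing FAK's C-terminus, while losing FAK independently. Platelets have no nucleus in which to switch on that promoter, and these bands arrive within minutes. Proteolysis is the right reading, so I will proceed with an ordinary inhibitor panel.

Calcium entry makes calpain my first candidate. I will pretreat aliquots with vehicle, calpeptin, E64d or the caspase inhibitor QVD-OPh, and give another aliquot EGTA in place of calcium. Then I will repeat the time course beside an unstimulated control, stopping each sample in hot SDS buffer with EDTA to prevent cutting after lysis. Talin cleavage will serve as my readout of calpain activity.

If calcium removal and both calpain-blocking compounds preserve FAK and suppress the small bands, while QVD-OPh does not, that supports calpain. Both compounds also inhibit some cathepsins, so I will finish by checking whether purified calpain produces matching fragments.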